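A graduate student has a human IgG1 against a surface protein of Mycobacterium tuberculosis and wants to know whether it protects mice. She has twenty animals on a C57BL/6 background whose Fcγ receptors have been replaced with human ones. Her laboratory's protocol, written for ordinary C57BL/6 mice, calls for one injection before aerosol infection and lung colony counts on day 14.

**Why might this protocol miss protection?** Untreated humanized mice can carry fewer lung bacteria than wild-type mice at two weeks, catching up by four. Low control counts leave less room for a reduction.

**What should she change?** She should harvest around day 21, giving 50 μg intraperitoneally one day before and ten days after infection. This default rests on one laboratory's work, so she should confirm that controls sit well above the detection limit.

**Will anti-human antibodies spoil the longer experiment?** They probably will not, because titers tend to rise only at four to five weeks.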